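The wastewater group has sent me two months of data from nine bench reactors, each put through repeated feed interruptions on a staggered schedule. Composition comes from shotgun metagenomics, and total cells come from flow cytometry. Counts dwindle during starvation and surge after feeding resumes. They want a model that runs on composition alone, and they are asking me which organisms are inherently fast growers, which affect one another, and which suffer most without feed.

My first task is to divide all cell totals by their grand mean and take the variance of this scaled load, N. Well below 1, I expect relative and absolute Lotka-Volterra fits to agree reasonably. Near or above 1, I will leave relative growth rates uninterpreted. Far above 1, the other coefficients are untested too.

With proportions p, feed interruption u and reference D, the dynamics are:

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + N Σⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u

Using composition alone sets N to 1. That appears to endanger the interactions A, but they tend to agree fairly well, and the perturbation effects B best. It is growth, g, whose agreement can vanish, possibly because the intercept absorbs the missing load effect.

I will then work through these steps.

1. I smooth the K taxa as (p + ε)/(1 + Kε), starting at ε = 0.001, and multiply by N for absolute abundances.
2. I choose the always-present reference with the lowest variance of Δlog p/Δt. For interruption effects, I later re-express coefficients by subtracting those of the taxon steadiest during starvation.
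3. I regress log-ratio changes per unit time on preceding proportions and u, then log-abundance changes per unit time on preceding abundances and u. Both fits use ridge, since elastic net might zero different terms. I tune separate penalties for g, A and B by holding out whole reactors.
4. I subtract the reference's parameters from the absolute fit and correlate the two fits separately for each class.
5. I test held-out forecasts against a no-change baseline, since composition may be predictable despite unreliable growth rates.

Relative coefficients remain differences, weak effects may have misleading signs, and log-ratios cannot represent complete washout. Support for this pattern is limited and comes from mice, so step 4 is my check for reactors. Even agreement will not prove the biology.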